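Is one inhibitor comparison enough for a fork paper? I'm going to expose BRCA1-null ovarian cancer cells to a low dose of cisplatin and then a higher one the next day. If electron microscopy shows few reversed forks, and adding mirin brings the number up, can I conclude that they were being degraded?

Not from that alone. In such pre-dosed cells, mirin raises reversed forks and lowers detectable gaps while fibers reveal no degradation. The forks probably just reverse less often.

Run fibers on your schedule, with and without mirin, and count single-stranded gaps on daughter arms, ignoring the junction. If tracts stay long, try scoring reversal with and without mirin in BRCA-proficient cells, both pre-dosed and not. An increase from low levels supports redirection from repriming, while a flat result is inconclusive. Claim degradation if mirin prevents tract shortening, and otherwise call the reversal mirin-sensitive.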